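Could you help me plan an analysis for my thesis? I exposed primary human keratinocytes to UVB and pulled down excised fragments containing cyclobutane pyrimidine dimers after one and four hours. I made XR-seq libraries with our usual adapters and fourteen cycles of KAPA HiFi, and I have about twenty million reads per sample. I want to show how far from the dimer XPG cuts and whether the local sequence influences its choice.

Both answers could be distorted if you treat every trimmed end as a cut. Your polymerase can copy fragments that missed the 3′ adapter, using insert bases that resemble the adapter's opening as a priming site. The trimmer strips those bases, leaving a well-aligned read about three or more nucleotides too short, with an apparent motif just beyond it. Here is what I would do for each sample.

1. Allow mismatches during alignment. Multiply the number of reads at each length by that length's peak positional dipyrimidine frequency, and cut off where the product falls away. Expect to keep roughly 22–30 nucleotides.
2. Look up the next three genomic bases after every read, in its own orientation.
3. Plot against length how often they equal your adapter's first three bases. Divide by the chance rate, obtained by multiplying the three background base frequencies. Watch lengths of 20–24 especially, where matches can be ten or more times chance.
4. If you see that excess, throw out every matching read, including long ones. This is the essential correction. Raising the minimum length won't suffice, and adding bases back would only guess at the end. If there is no excess, leave the reads alone.
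5. Look at matches to just two adapter bases, but spare them, or you will lose many good reads for little benefit. Be wary of any adapter-like signal that lingers.
6. Put your background sites through the same filter. It also takes out a percent or two of true cuts, and that gap says nothing about XPG.
7. Locate dimers using reads with a single cytosine-to-thymine mismatch and no others, which reflects deamination. Plotted by read length, these should mostly sit 4–10 nucleotides from the 3′ end. A pileup at 1–3 in short reads should shrink once you filter.

Now measure your distances and base preferences, questioning any strong motif. For future libraries, standard Taq may avoid the problem, but evidence across enzymes is thin. Test any replacement on a synthetic fragment that contains the matching bases and lacks the 3′ adapter.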